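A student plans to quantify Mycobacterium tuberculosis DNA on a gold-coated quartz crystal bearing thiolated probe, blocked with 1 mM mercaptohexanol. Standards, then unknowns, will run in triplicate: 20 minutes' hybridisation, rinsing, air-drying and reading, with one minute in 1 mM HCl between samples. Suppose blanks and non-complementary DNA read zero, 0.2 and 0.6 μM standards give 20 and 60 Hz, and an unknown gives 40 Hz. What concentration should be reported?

Let's follow the DNA from the tube to the reading. Some target pairs with the probe during the 20 minutes, while the rest stays in solution and is rinsed away. Rinsing may also remove some bound target, and drying may leave salt behind. Standards and unknowns share these steps, so consistent losses are built into the calibration, and the zero blanks and non-complementary controls argue against residue or nonspecific sticking.

The acid wash then has to remove the target while leaving the probe. Because unknowns run last, progressive probe loss would make them read low. For a true 0.5 μM sample to give 40 Hz, the sensor would have to lose a fifth of its response. However, 1 mM HCl is only about pH 3, and nine washes total nine minutes. That can disrupt base pairing at such low ionic strength, but gold-thiol bonds tolerate it, and depurination at room temperature is far too slow to matter. Target left behind could also occupy probes and weaken later responses. Yet both standards give exactly 100 Hz per μM across successive runs, which argues against appreciable damage, accumulation or saturation.

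Finally, the crystal converts retained mass into frequency, so the molar calibration requires the unknown and standards to contain the same form of target. A long genomic fragment would differ from a short oligonucleotide in both mass and capture efficiency, but nothing you describe suggests such a mismatch.

The unknown lies midway between the standards, on a line through zero. Report 0.4 μM target DNA in the solution applied to the crystal, multiplying by any dilution factor if you need the concentration in the original sample.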